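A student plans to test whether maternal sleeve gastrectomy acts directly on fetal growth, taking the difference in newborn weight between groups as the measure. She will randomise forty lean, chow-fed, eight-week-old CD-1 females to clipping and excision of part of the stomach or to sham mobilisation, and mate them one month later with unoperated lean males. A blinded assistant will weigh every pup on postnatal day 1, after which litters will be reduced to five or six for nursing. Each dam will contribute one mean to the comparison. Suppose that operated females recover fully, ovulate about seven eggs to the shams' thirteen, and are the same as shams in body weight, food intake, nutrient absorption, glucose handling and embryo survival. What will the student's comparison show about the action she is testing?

Think of what one fetus experiences in an operated mother. Her size, food intake and glucose handling are normal, but with equal embryo survival it shares her uterus with about six others, against twelve in a sham. Through late gestation, when growth is fastest, it faces less competition for blood flow and nutrients. Mouse pups from smaller litters are reliably heavier, and at a rough 0.03 to 0.05 g per littermate, six fewer would add around 0.2 to 0.3 g to a pup weighing under 2 g. That is as large as any direct effect the student might plausibly find.

The same pup may also be born somewhat later, because small litters tend to be carried longer, and it then has less competition for milk until weighing. These probably add a smaller amount in the same direction. Reducing litters afterwards cannot undo any of this, and taking one mean per dam leaves it intact.

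She will most likely find heavier pups after gastrectomy, by roughly 10 to 20%, even if surgery has no direct action on fetal growth. That would be a real consequence of surgery, but one arising through ovulation and litter size, and it could even conceal direct growth restriction. She should record total litter size and gestation length and compare at equal litter size, although seven versus thirteen may leave too little overlap for dependable adjustment. The cleaner test is to transfer equal numbers of embryos from unoperated donors into both groups and weigh the fetuses at a fixed late gestational age.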